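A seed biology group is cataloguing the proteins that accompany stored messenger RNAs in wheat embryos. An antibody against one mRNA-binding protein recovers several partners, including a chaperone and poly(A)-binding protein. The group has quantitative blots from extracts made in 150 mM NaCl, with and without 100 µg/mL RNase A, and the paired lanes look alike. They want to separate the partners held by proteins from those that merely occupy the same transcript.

Most people would first compare the two lanes and assign every surviving band to protein binding. To see why that falls short, consider what contributes to a band.

A partner can be held by protein (P), exposed RNA (E) or shielded RNA (S). Per unit of bait, the untreated signal is P + E + S. Digestion ideally removes only E, so:

Retention = (partner/bait with RNase) ÷ (partner/bait without RNase) = (P + S) ÷ (P + E + S).

A value near one shows only that E is small. Distinguishing P from S requires turning shielded RNA into exposed RNA while the enzyme is present, which high salt can do, apparently by loosening compact particles. Salt may also detach partners by itself, so the denominator must be measured at the same concentration. The procedure follows from these two requirements.

1. Extract in 20 mM Tris pH 7.4, 150 mM NaCl and 1% Triton X-100 with protease inhibitors, and pre-clear.
2. Prepare pairs at 150, 450 and 600 mM NaCl, using 900 µL extract plus 3, 63 or 93 µL of 5 M stock per final milliliter.
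3. Include 100 µg/mL RNase A in one member of each pair and buffer in the other.
4. Incubate equally, provisionally for 30 minutes at 25 °C. Refine this by assaying residual RNA, as salt changes nuclease activity.
5. Immunoprecipitate, wash uniformly, blot and compute retention for about four separate extracts.

Judge each partner mainly at the highest salt that leaves a solid denominator. Falling retention means that S has become E, revealing a protected bridge. Uniformly low retention means that the bridge was always exposed. Uniformly high retention points to P without establishing direct contact, although poly(A)-binding protein needs an RNase I test because RNase A largely spares poly(A). A vanished denominator permits no verdict, so try intermediate salt.

Shielding is inferred from limited evidence in cultured cells. The series itself will test whether wheat particles behave this way.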